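What could a silent ion channel have in common with a failed pregnancy? Frog oocytes given mRNA for polycystin-2 produce no measurable channel current after the usual few days. The channel is functional nonetheless, and shows itself at about a week, possibly because enough protein has finally reached the membrane.

Some mutant mice, short of uterine glands and poorly responsive to progesterone, fail to implant embryos even when given the missing implantation signal on schedule. Their uteri prepare slowly, and can respond if the signal comes later. Channel and uterus are both judged incapable because they were tested when a typical case would have been ready.

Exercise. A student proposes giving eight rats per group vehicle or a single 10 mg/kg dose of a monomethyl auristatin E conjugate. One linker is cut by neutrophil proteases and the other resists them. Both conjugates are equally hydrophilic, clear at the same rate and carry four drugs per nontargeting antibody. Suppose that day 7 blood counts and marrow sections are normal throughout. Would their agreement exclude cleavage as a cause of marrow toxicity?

Solution. Both measurements share one conventional date, so both can be premature. Day 7 stands where the early recording and the punctual injection stood, and intact marrow could be misread just as the silent channel is. The student would risk dismissing a real cause of toxicity.

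Analogy cannot supply the right schedule. Provisional evidence suggests that acute injury follows hydrophobicity, while cleavage causes damage that accumulates. Thus, whereas the oocytes and mice need only a later date, these rats need repeated doses too.

The student should inject 10 mg/kg intravenously on days 1, 8, 15 and 22, for which five or six rats per group is reasonable. Neutrophils and reticulocytes should be counted before dosing on days 8 and 22, and again on day 29, with sternum and femur graded that day. The conclusion should rest on whether the conjugates diverge on days 22 to 29.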